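Does a surviving signal mean that its source is intact? Pelleted cell vesicles that are briefly exposed to detergent, dyed and cleaned can still produce bright spots in cells. Resistant vesicles or protein aggregates might be responsible, and the fluorescence cannot say which. In general, what is detected need not be what a treatment destroys.

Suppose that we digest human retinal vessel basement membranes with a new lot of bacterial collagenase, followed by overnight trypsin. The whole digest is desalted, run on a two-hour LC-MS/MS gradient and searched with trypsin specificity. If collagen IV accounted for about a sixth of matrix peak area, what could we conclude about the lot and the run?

It is tempting to judge a destructive step by whether a signal disappears, but a durable fragment can carry that signal alone. Collagenase matches the detergent, and peak area matches the spots. The peptides probably come from resistant NC1 domains, so we could wrongly reject good enzyme and a good run. Whereas persistence spoils the vesicle blank, here it is useful.

Collagen IV normally remains a leading component after successful digestion, at roughly 13–21% of matrix peak area.

1. Judge digestion by centrifugation and microscopy after both enzymes, when nothing insoluble should remain.
2. Check that α1 gives about twice the area of α2.
3. If both checks pass, accept the run and report collagen IV as a share of matrix signal.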